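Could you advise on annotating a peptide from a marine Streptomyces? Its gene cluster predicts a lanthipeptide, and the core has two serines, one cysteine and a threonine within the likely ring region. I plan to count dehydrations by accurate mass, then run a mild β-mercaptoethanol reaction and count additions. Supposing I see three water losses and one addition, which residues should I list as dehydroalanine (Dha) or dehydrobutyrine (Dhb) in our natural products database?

Establish the ring structure before assigning that addition to any residue. Treat a separate sample with iodoacetamide and look for +57.02 Da, which indicates free cysteine. Check for suppressed MS/MS fragmentation across the proposed rings. Then hydrolyze, derivatize and run LC-MS to distinguish labionin from lanthionine plus Dha, since accurate mass cannot.

It is tempting to call the reactive residue Dha because Dhb is considered sluggish. However, in at least one scaffold, Dhb directly after the central residue of labionin adds β-mercaptoethanol under mild conditions that leave it unreacted in a linear analogue. Whether this extends to your peptide is unknown, so one addition fits either residue. A linear control wouldn't resolve that.

Nor would a missing addition exclude Dhb, which might be unreactive or consumed in a crosslink that leaves the mass unchanged. NMR shows free Dhb, and hydrolysis with LC-MS shows the crosslink.

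If the cysteine is blocked and labionin accounts for both serines, enter labionin and one Dhb, with no Dha.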